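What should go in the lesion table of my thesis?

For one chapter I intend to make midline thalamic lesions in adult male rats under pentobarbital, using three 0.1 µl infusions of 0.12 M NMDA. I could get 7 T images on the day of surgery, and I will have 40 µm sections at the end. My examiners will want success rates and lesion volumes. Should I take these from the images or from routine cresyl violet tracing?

Screen with a T2-weighted scan one hour after surgery, and take your volumes from sections stained for the neuronal marker NeuN.

On the scan, multiply the summed bright areas by the slice spacing. As loose landmarks at your dose, successes give around 6 mm³ or more, and anything below 2.5 mm³ has probably failed. That brightness is passing oedema and averages some five times the final lesion, with too much scatter for a correction factor. Cresyl violet traced at low power gives only about half the NeuN figure.

For the table, outline the NeuN-free zone on every fourth section and multiply the total area by 0.16 mm.

Not every lab finds the same, so scan your first NMDA and vehicle rats at one and 24 hours, trace both stains blind, and try your cutoff on new animals. I would accept cresyl violet if it matched NeuN at your survival time, and I would drop scanning if neither scan picked out the lesioned rats. Short of those results, screen early and tabulate NeuN volumes.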